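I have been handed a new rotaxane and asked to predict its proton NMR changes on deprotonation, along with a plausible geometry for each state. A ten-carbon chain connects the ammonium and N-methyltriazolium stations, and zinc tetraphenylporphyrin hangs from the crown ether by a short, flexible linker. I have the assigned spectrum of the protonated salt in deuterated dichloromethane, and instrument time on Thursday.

My first question has to be what the porphyrin can touch. If I drew the thread straight and copied shifts from a plain crown shuttle, I would predict an upfield N–CH₃. But ten carbons can curl up, and even a short linker can turn. Electrostatics and π-stacking should make the dication the more compact state, with the porphyrin shielding the empty triazolium. Once the ring moves there, the fold should loosen, costing the methyl more shielding than the crown gives back. I will therefore predict about 0.6 ppm downfield.

Next I need separate evidence of where the ring sits. I will look for about +1.5 ppm at the triazolium C–H, +0.7 ppm at the CH₂ next to it, and −1.2 ppm at the two CH₂ groups beside the ammonium. If those agree, I have no reason to call a downfield methyl a failed switch.

I should also switch the porphyrin-free version in the same solvent, where I expect the methyl to go upfield. In my own compound, I will check protons far from both stations, since changes of 0.1–0.4 ppm there would suggest refolding.

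For the geometries, I will run repeated CREST searches with GFN-xTB on both states, because one search can miss a fold. I will keep closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc.

Then I will rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation). The last two terms can reorder flexible conformers, so I cannot skip them. Each population is exp(−ΔG/RT) divided by the sum of those weights for that state, with ΔG measured from its best conformer. I must then check that the populated structures actually explain the methyl shift.

My report will say that the folding picture depends mostly on implicit-solvent calculations. I trust the downfield direction more than the number or the mechanism.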